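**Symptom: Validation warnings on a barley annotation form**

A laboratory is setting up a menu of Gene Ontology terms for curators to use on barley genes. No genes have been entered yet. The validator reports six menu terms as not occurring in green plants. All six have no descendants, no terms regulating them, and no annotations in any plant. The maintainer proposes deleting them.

**Action:** Delete the six terms and rerun the validator.

**Reason:** Removal by taxon constraint loses real biology when terms curated for plants lie beneath, or regulate, a forbidden term. Such cases call for building the allowed set upward from plant experimental annotations. These six have nothing beneath them, no regulators and no plant annotations of their own, so deleting them takes no curated plant function away. There are also no predictions to move to broader terms. Confirm that the menu is exactly six entries shorter, and put the form into use.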